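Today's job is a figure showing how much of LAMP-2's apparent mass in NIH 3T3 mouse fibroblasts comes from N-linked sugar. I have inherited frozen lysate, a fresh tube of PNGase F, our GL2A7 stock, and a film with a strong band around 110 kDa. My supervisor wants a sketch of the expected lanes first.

Most people would reuse the stock antibody and sketch a new band near 45 kDa. I will draw that lane blank, because GL2A7 tends to lose mouse LAMP-2 once PNGase F has acted. The figure therefore needs an antibody validated against the stripped protein, perhaps one recognizing the cytoplasmic tail. Not every lab sees this loss, so I will run duplicate mock and digested pairs and give each pair one antibody. A core band visible only with the new antibody would show that the protein survived and GL2A7 missed it.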